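A hasty reader of a draft bacterial genome might conclude that half its transfer RNA genes have been deleted. In fact, they sit in repeats too long for short reads to span, and drop out during assembly, however deeply one sequences.

A library of very strong promoters also loses members. Many variants never yield colonies, possibly because their RNA is toxic, so those that dampen transcription look unduly common. The mechanisms differ, but both procedures select what gets counted.

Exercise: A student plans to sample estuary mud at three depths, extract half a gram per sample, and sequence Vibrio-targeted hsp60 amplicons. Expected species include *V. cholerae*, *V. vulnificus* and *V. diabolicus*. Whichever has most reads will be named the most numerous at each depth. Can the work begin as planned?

Solution: Here too, a mixture is processed before it is counted, so easily recovered members will gain at the others' expense. Extraction and PCR stand where assembly and cloning stood, although they may merely reweight species without erasing any. That makes a numerical correction possible.

The student risks naming the wrong winner. In hsp60 sequencing, *V. cholerae* and *V. vulnificus* at 10% of cells can read more than twice that, possibly helped by primer affinity and a gene copy on each chromosome. For mud, this is a suspicion to test. Add even and uneven mixtures of counted cells, starting at extraction. Obtain read-to-cell ratios from the even mixture, divide sample shares by them, and renormalise. Rank species only if this recovers the uneven mixtures.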